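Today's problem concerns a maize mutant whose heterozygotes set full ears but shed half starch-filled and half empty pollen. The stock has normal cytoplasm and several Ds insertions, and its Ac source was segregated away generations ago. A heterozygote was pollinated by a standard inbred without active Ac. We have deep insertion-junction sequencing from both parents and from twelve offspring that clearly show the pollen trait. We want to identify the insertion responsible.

Notice the normal cytoplasm, and notice which parent supplied the pollen. Half-filled pollen may remind you of restored S-type male-sterile maize. There, only restored grains function, and mutations at many loci can restore them. Every cross through pollen selects new restorers, so a fertile descendant can lack the original insertion, and you must allow some absences.

Here the pollen came from an ordinary inbred and needed no rescue. A new mutation causing empty grains would give an egg no advantage either, and without Ac the Ds elements stay put. Nothing is enriching for plants that mimic our mutant. We can therefore use the ordinary rule and require the insertion in every affected offspring.

First, list the insertions present in the mother and absent from the inbred father.

Second, keep those found in all twelve offspring. An unlinked heterozygous insertion passes with probability one half to the twelfth power, or one in 4,096. Allowing two absences would raise that to 79 in 4,096, with little to gain.

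Third, check the quality of the calls. A poorly covered site is missing data, so settle it by PCR. A confirmed absence in a correctly identified, correctly scored plant counts against that insertion.

Fourth, genotype siblings with fully normal pollen. They should lack the candidate. This also removes insertions for which the mother was homozygous, since those reach every offspring.

Fifth, separate any linked survivors. Twelve meioses give little resolution, so grow a larger family from the same cross, find recombinants between the candidates, and stain their pollen to see which insertion stays with the trait.

Finally, obtain an independent disruptive allele and ask whether it produces the same pollen defect. Cosegregation locates the region, and the second allele supplies the evidence that you have the gene.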